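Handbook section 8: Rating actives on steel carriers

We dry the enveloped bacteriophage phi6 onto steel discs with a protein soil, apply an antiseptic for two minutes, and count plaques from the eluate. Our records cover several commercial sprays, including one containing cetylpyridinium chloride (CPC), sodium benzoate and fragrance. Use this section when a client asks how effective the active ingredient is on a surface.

1. File existing results under the product's name. Excipients can suppress an active, so a spray may greatly understate its potency.
2. Flag aromatic or hydrophobic anions, which can associate with cationic surfactants. Compare amounts as mM = 10,000 × percent (w/v) / molecular weight, because percentages obscure molar excess.
3. Above all, treat separate discs with the active alone, the active plus each suspect, the vehicle and the spray. Only this separates potency from interference. Keep concentration, pH, soil and time equal.
4. Neutralize immediately, and verify phage recovery and host lawn growth, because these limit what is measurable.
5. Compute log10(control titer / treated titer) from identically handled discs. A loss beyond replicate variation after an addition indicates antagonism. When both treatments leave no plaques, repeat with shorter contact, since complete kill hides differences.
6. Compare the reconstructed mixture with the spray, because a mismatch suggests further interactions or a different active concentration.

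Never apply a fixed correction, as evidence for benzoate's effect is sparse and concerns another virus. Skip these comparisons when clients want only product performance.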